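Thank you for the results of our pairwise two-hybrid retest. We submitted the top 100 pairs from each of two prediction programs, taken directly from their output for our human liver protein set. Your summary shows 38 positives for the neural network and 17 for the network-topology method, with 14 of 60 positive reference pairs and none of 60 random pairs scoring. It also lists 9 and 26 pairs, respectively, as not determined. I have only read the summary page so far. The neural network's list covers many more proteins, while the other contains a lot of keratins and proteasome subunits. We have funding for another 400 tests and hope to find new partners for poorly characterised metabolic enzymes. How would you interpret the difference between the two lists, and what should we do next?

I wouldn't favour the neural network yet. It confirmed at 42% (38/91 scorable pairs), against 23% (17/74) for both topology and the positive references (14/60), but unfiltered output can include self-pairs. These are positive far more often than other pairs and would explain its broad coverage without supplying new partners. The topology list probably reflects a preference for densely connected families.

In the full table, count and set aside each list's self-pairs, remove previously known interactions, flag paralogues, and recalculate with confidence intervals. If few pairs remain for a program, its ability to find partners is still untested. Check whether the undetermined pairs share a few autoactivating baits, which could be retested as prey.

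Then rerank both programs for your enzymes only, with the same exclusions. Spend 100 tests on 50 pairs from each, and the remainder on the better performer, reserving about 60 for controls and repeats. If both disappoint, try affinity purification with mass spectrometry on your priority enzymes.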